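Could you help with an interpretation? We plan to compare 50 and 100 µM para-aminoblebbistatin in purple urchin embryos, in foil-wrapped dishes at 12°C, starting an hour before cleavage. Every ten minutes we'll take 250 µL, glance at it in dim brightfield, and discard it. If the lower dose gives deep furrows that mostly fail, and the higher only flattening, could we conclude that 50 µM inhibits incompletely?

Whenever activity persists in an inhibitor, I ask whether inspecting the sample could have revived it. With this drug, photostable by reputation, 5–7 minutes of intense white light can restore furrowing, probably by inactivating it, and make an adequate dose look inadequate.

That takes bright exposure, however. Your cultures remain wrapped, each look is short and dim, and nothing viewed goes back. These are the conditions under which the block holds. Substantial furrowing with little completed division is expected at 50 µM, and flattening is compatible with arrest at 100 µM. Yes, read that result as a dose effect, and keep your sampling as planned.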